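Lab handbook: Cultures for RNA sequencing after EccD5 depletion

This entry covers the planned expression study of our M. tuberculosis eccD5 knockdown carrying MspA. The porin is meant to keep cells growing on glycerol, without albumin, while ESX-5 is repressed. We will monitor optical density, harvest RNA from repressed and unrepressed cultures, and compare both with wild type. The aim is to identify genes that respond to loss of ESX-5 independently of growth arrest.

1. Make 7H9 base from components, omitting both zinc sulfate and copper sulfate. Each inhibits this strain at the standard concentration, so ordinary broth would mix metal toxicity into the expression comparison. Excluding copper alone is unlikely to prevent that.
2. Also leave out ferric ammonium citrate, sodium citrate and albumin-dextrose, and add 0.5% glycerol and 0.01% tyloxapol. In this formulation the porin strain roughly matches wild type, repressed or not.
3. Check the unrepressed porin knockdown against its empty-vector partner, using the same antibiotics. It lags in standard glycerol broth while wild type with MspA does not, so wild type cannot validate a batch.
4. Confirm that 100 ng/mL anhydrotetracycline inhibits the empty-vector knockdown. This shows that repression is working.
5. If cultures are too thin for extraction, try 40 mg/L ferric ammonium citrate throughout. Iron does not inhibit the strain, though a better yield is not assured.
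6. Set harvest times from fresh curves, because even wild type is slower and plateaus lower here. Collect all RNA at matched growth phase in this medium.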